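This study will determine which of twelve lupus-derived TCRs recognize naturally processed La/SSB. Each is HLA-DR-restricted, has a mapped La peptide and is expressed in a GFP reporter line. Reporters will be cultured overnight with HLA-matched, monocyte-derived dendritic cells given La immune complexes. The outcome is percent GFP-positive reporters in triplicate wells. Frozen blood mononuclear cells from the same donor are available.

No TCR will be excluded on fold over background, because dendritic cells express La and may activate true responders without loading. Unloaded and loaded wells will both receive anti-HLA-DR or isotype at 10 µg/mL, with mononuclear cells tested in parallel. For each presenter, we will report loaded minus unloaded, and unloaded isotype minus unloaded blockade. Replicate variation and an irrelevant TCR will set thresholds. Receptors with high, blockable baselines will be retained and scored on the quieter presenter. Attribution to endogenous La will require knockdown and additional donors sharing only the restricting allele.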